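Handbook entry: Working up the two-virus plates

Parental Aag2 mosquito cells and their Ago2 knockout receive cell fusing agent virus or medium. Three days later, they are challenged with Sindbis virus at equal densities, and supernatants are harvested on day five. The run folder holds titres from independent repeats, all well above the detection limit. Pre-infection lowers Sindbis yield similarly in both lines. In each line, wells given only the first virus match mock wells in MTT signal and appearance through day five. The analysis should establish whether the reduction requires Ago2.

Compare the titre reductions directly. This comparison misleads when a normally mild virus injures cells that lack RNA interference, because failing cells produce little challenge virus and can conceal the loss of true exclusion. Here both lines remain as healthy as their mocks through harvest, so the standard analysis applies.

1. Record relative viability for each line as 100 × infected MTT signal / mock signal, using the existing harvest-day readings. Each line needs its own mock because baseline growth and metabolism can differ. File the microscopy observations with these values.

2. Pair each pre-infected titre with the challenge-only titre from the same line and repeat. This keeps a line's underlying ability to grow Sindbis virus from being counted as an effect of pre-infection.

3. Calculate exclusion as log10(challenge-only titre / pre-infected titre). A value of 1 means a tenfold reduction. These titres are clear of the detection limit, so the assay floor is not hiding a difference.

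4. Subtract parental exclusion from knockout exclusion within each repeat, and calculate the mean difference with its confidence interval. The interval shows how large a contribution from Ago2 could have gone unnoticed. Average replicate wells first, since they are not independent experiments.

5. Plot exclusion beside viability. Readers need both to see that the knockout restricted the challenger while its cells were in good condition.

6. State the conclusion. If the knockout clearly retains exclusion and the interval rules out a meaningful loss, write that Ago2 is not required for exclusion under these conditions. If the interval is wide, say that a partial contribution remains possible.

No further cultures are needed to address cell damage in this run. The conclusion covers this virus pair and a day-five harvest. Anyone who lengthens the schedule should extend the MTT readings to match, because injury can appear late.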